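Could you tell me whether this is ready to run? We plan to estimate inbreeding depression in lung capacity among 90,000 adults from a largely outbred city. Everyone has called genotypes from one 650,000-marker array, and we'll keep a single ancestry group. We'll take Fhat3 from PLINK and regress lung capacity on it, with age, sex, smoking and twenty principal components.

Most reviewers would ask about population stratification, but one ancestry group and twenty components deal reasonably with that. I'm more concerned that your predictor measures something slightly different from what affects the trait. Any irrelevant variation in a predictor dilutes its slope, however large the sample.

Fhat3, or F_UNI, follows common SNPs, whereas the recessive variants responsible appear to be mostly rare. Your participants differ little in real inbreeding, so chance homozygosity could dominate the score and make lung capacity look less sensitive than it is.

Before running, switch to F_ROH, the genome fraction in long runs of homozygosity, within which rare variants are homozygous too. Call runs of at least 1.5 Mb on unpruned, unimputed autosomal SNPs with minor allele frequency of 5% or more, and divide total kilobases by 3,000,000. Keep your covariates. Not every lab finds this advantage, so check whether the Fhat3 slope comes out near the F_ROH slope multiplied by var(F_ROH)/var(Fhat3).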